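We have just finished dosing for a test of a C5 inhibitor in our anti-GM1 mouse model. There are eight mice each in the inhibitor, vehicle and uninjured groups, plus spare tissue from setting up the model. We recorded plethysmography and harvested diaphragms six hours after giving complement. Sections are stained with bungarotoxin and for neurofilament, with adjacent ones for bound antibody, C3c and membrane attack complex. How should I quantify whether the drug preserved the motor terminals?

Above all, classify each terminal by whether its branches are continuous, and count the broken ones as injured. At your time point, damaged neurofilament can sit over the endplate in pieces that stain well. Measuring fluorescence or counting positive endplates credits those pieces as surviving axon, which can erase the entire benefit of a working drug.

1. Start with spare injured and uninjured tissue. See whether injury removes the stain or breaks it up, assemble example images, and settle your definitions before looking at the treatment groups.
2. Code the slides. With the neurofilament channel switched off, choose at least 100 endplates from every mouse.
3. Assign each terminal by eye. Call it normal if it has well-defined, connected branches, fragmented if it consists of separate pieces or dots of any brightness, and absent if it is at background.
4. Step through the z-stack at each suspected break. A projection can hide a real gap, and the edge of a section can make a false one. Let the uninjured muscle set your tolerance for irregularity.
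5. Compute 100 × normal / (normal + fragmented + absent) for each mouse. This is the primary outcome, and your sample size is eight per group.
6. Present the three classes separately, with intensity and coverage as supporting data.
7. Verify that nearly all uninjured terminals score normal and that another blinded reader agrees with you.
8. Confirm that the inhibitor and vehicle groups bound similar amounts of antibody. Then set your scores beside C3c, membrane attack complex and plethysmography. Undiminished signal in a mouse with complement deposits and poor breathing calls for a close look at shape.

This advice rests on little evidence, so repeat the first step whenever you change antibody, strain, dose or timing. Describe fragmentation as cytoskeletal injury, because it does not show that denervation will be permanent.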